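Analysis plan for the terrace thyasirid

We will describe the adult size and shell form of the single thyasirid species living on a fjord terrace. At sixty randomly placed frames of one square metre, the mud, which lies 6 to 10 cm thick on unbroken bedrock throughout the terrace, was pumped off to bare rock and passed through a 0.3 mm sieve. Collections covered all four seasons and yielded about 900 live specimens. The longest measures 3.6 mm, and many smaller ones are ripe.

Collections of uniformly small shells arise either because the animals stay small or because the equipment keeps missing the big ones. The second explanation matters when sledges skim thick mud, or when cores cover little area and only their upper layers are sieved. Deep, scarce or clustered individuals may then go unseen at all stations. Maturity cannot distinguish the explanations, because shells may enlarge and change shape after breeding begins. Such collections need deep, bulky samples or a qualified description.

On this terrace, the entire sediment column was removed down to rock over a large, well-scattered area. No deeper layer was left in which adults could hide. We will therefore treat the collection as representative and carry out a standard description, without additional trawling.

1. We will measure the length, height and width of every intact shell with a calibrated eyepiece scale, recording its frame and season.
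2. We will plot the length distribution and report its median, range and sample size.
3. We will examine gonads in specimens spanning that range and record the smallest ripe individual.
4. We will plot the ratios of height and width to length against length, and illustrate a series from juveniles to the largest adults so that readers can identify every stage.
5. We will describe outline, lunule, posterior sulcus, sculpture and lateral pouches from the largest well-preserved animals, noting how young ones differ.
6. We will measure the prodissoconch on uneroded shells, compare all characters with those of described species, and deposit vouchers in a museum.
7. We will state that adults of the terrace population are small, reaching 3.6 mm, and give the length at which ripe gonads appear as a separate figure.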